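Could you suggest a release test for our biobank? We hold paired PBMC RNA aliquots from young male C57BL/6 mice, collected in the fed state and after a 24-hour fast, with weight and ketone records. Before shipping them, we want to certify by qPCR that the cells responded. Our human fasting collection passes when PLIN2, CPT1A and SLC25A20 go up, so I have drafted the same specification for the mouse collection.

Write a separate mouse specification, or you could discard good material. Your PPARα targets do not carry over to mice at 24 hours: expect Plin2 to drop, with no convincing increase in Cpt1a or Slc25a20.

Base release on SREBP-1 pathway repression, which follows the decline in insulin. Assay Srebf1, Insig1 and Scd1, divide each animal's normalized fasted expression by its fed expression, and require ratios below one for all three at the cohort level. Other labs report mixed findings, so try this criterion on spare aliquots from well-documented fasts before certifying anything.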